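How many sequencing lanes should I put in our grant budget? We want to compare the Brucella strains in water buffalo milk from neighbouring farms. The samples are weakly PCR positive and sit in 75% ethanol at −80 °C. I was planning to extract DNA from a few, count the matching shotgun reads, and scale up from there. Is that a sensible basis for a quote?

Budget from host-depleted libraries, or you will mostly pay to sequence buffalo. Ethanol storage does not rule out selective lysis. Pellet the milk, remove the ethanol, and run HostZERO depletion before bead beating. Gains can be tenfold or more, but the evidence is sparse, so test split samples with and without it, including kit blanks, unspiked milk and milk spiked before preservation. If target reads per million rise well above background, divide 4,000 by that rate. This gives the approximate millions of reads per sample needed to identify a strain or close relative.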